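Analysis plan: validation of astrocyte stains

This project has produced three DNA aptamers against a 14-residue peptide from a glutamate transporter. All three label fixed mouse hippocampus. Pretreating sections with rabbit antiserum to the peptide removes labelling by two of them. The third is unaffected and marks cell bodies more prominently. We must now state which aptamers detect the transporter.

We will list the third aptamer as unresolved. The peptide has room for two epitopes and the antiserum may cover only one, so rejection now could waste a valid stain.

1. Immobilise the antiserum's antibodies on protein A beads, wash, and incubate for an hour with 3 µM peptide or none.
2. Wash three times, leaving only antibody-held peptide. Apply the third aptamer, or a blocked one as control, at 1 µM for an hour.
3. Wash three times, elute using 0.15 M NaOH and neutralise using equimolar HCl.
4. Obtain replicate copy numbers by calibrated real-time PCR. Divide the peptide value by the no-peptide value. Enrichment confined to the third aptamer indicates a separate site.
5. Stain with a pre-incubated mixture of 250 nM aptamer and 50-fold excess recombinant target. Require reduced labelling, with an unrelated aptamer unaffected.
6. Immunoblot an aptamer pull-down from brain homogenate.

Concordant results will justify keeping it, while well-controlled failures will suggest another target. The cell body pattern may reflect epitope exposure and will be re-examined after heat retrieval. Knockout sections would provide stronger evidence.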